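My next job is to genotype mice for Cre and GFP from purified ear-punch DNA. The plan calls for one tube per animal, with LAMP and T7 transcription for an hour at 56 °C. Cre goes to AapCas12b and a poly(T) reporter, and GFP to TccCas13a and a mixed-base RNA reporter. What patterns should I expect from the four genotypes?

Getting four patterns assumes two independent switches, yet these sit in the same liquid. If one catalyst can also turn over the other's substrate, its input produces both outputs, and two of the categories merge.

Wild types should be dark, GFP-only animals should light the RNA channel, and double carriers should light both. Cre-only animals are the uncertain class. If their activated Cas12b attacks the RNA reporter, I'll score them as double carriers and breed the wrong mice.

AapCas12b is capable of this: once activated, it cuts mixed-base RNA, though not poly(U). It has nevertheless worked beside TccCas13a without reported interference, and the difference is unexplained, so I can't settle it on paper.

Before typing any litters, I'll put abundant Cre target alone into the complete mix and compare the RNA trace with a no-target tube. A baseline trace lets me keep the design. A rising one that persists without Cas13a means TccCas13a can serve only as an internal control. GFP would then go to HheCas13a with 1 µM poly(U), after I've screened primers and guides and seen it give a usable signal in one pot.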